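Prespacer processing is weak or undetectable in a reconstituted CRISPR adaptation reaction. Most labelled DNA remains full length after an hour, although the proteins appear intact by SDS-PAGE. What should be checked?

Check the metal and the Cas4 first, assuming Cas4 is the processing nuclease in this system. Some systems use a host exonuclease or a DnaQ domain instead, and Cas1-Cas2 alone may then trim very little. Compare 10 mM MgCl2 with 2 mM fresh MnCl2 at pH 7.5, with 50 to 100 mM KCl and 1 mM DTT, near the source organism's growth temperature. Account for salt and EDTA carried in with the proteins.

SDS-PAGE won't reveal whether Cas4 has lost its iron-sulfur cluster. Concentrated protein should usually be yellow-brown, with an absorbance shoulder near 400 to 420 nm. If it is colourless, purify it again with iron-supplemented expression, degassed reducing buffers and no EDTA, or reconstitute the cluster anaerobically. Freeze single-use aliquots.

The substrate is the next suspect. Cas4 generally needs a single-stranded 3′ tail carrying the PAM complement in the correct orientation and position. Try a duplex of 22 to 25 bp with tails of about 15 nucleotides, moving the PAM a few positions either way. Confirm annealing on a native gel, and keep dyes and protective modifications away from the tail being cut.

Assembly also matters, since efficient cleavage in type I systems often requires all three proteins. Preincubate 0.5 to 1 µM of each with 20 nM DNA, titrate Cas4 upwards, and remove bulky tags. With separately purified type V-A proteins, Cas1 can instead shut off Cas4. For these or an unfamiliar system, compare about 5 µM Cas4 with and without Cas1. If it cuts only when alone, give it about 30 minutes with the DNA before adding Cas1 and Cas2, shortening this if the substrate is destroyed. Include leader-repeat DNA in one reaction, because processing can be coupled to integration.

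To separate these possibilities quickly, run both metals with and without Cas4, alongside a pre-trimmed prespacer with Cas1-Cas2 and target. If the pre-trimmed DNA integrates, concentrate on Cas4 and the PAM. If it doesn't, check the buffer and test complex formation by gel filtration. Use a 15 to 20% urea gel with a synthetic product marker so that small trims are visible. If activity stays weak, co-express and co-purify the complex, and confirm any new band with a catalytically dead Cas4.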